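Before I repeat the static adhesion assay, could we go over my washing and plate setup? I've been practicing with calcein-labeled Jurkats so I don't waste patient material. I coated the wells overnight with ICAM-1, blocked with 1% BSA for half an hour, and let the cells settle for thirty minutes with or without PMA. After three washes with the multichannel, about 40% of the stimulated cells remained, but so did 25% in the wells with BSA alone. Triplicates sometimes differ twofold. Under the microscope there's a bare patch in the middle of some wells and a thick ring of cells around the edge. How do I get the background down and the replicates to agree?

The bare centers suggest your pipette jet strips the middle while leaving the edges underwashed.

1. Replace direct pipetting with gentle additions down the wall, using warm buffer containing calcium and magnesium, then invert to drain. If replicates still disagree, fill, seal and spin the plate inverted at about 50 g for five minutes.
2. Use high-binding, non-tissue-culture plates and block for an hour with heat-denatured 1% BSA to reduce sticking.
3. Seed 50,000 cells per well, remixing the reservoir often. Spin briefly and avoid swirling.
4. Read each well before washing and normalize to that, using area scanning if available.

On the next Jurkat plate, read after every wash and stop when BSA retention falls below about 5 to 10%. Include 1 mM manganese as a positive control.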